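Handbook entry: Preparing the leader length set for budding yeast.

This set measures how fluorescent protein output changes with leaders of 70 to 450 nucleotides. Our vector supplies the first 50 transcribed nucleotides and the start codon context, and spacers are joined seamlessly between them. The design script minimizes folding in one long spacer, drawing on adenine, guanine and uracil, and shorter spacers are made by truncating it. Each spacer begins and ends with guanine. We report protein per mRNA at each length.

Minimizing folding and truncating can mislead when the optimizer fills a sequence with short cytosine-rich motifs that repress initiation. Their number then grows with length and makes length look several times more costly than it is. Our spacers contain no cytosine, so longer ones cannot bring in more of these motifs. The vector also keeps the cap end constant. Use the script and truncate as usual.

1. Generate the longest spacer with the normal checks against upstream start codons and repetitive sequence. An upstream start would divert ribosomes from the reporter.

2. Cut it down to the required lengths, keeping the terminal guanines. Read across each junction, because joining can create a start codon.

3. Calculate pairing probabilities for each complete mRNA with a partition function. A spacer that is open by itself may pair with the coding region or 3ʹ UTR.

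4. Record base composition and adenine-rich tracts for each length. These tracts mildly enhance translation and could hide part of a decline.

5. Include a second, independently generated spacer at one length. Similar expression argues against a quirk of the first sequence.

6. Include a control with a stable hairpin of about 20 base pairs far from the cap. Output should fall roughly tenfold or more if initiation requires scanning.

7. Grow the strains together, confirm transcript starts, and divide background-corrected fluorescence by reporter mRNA. This keeps differences in transcript abundance out of the translation estimate.

8. Plot the ratio against total leader length, and report it as the length dependence of this reporter. A loss of about half over a range like this is a reasonable expectation under normal growth, although that guide comes from a single reporter. A shallow curve suggests that scanning is not rate limiting, without showing how the ribosome moves.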